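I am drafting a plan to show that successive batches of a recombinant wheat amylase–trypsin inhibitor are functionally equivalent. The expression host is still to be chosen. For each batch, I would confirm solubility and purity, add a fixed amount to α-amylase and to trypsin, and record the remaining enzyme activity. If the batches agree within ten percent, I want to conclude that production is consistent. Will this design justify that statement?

Each reading is the enzyme's own rate, less whatever my protein blocks. If it blocks nothing, all batches agree, and I have measured only my pipetting. So agreement alone won't support equivalence.

That can happen with pure, soluble material. From Pichia SuperMan5, 0.19, CM1 and CM3 inhibit neither commercial enzyme, probably because they are misfolded. CM3 from 293T cells also inhibits neither, though it does inhibit α-glucosidase.

Whichever host I choose, I'll begin with dilution series of fresh protein and a native wheat preparation, plus matched buffer and a mock purification. If mine inhibits dose-dependently and the controls don't, I keep the assay. If neither preparation works, I question the assay, enzyme and native material. If only the native works, I check circular dichroism. Little helix would point to misfolding, whereas a helical spectrum would justify trying another target. For 293T-derived CM3, I'd try α-glucosidase first, alongside a known inhibitor.

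I'll compare batches only in an assay where fresh protein inhibits and deliberately damaged protein scores lower.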